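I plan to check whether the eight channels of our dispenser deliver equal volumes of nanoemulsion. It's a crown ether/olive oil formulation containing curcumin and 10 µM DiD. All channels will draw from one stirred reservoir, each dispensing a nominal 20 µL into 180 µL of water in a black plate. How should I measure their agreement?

Fluorescence is the natural choice, though your reporter shares its droplets with a drug, and an additive that alters brightness can imitate a change in quantity. Curcumin does lower DiD's signal in such emulsions, distant as their spectra are, so loaded droplets look scarcer than drug-free ones.

To mislead you, however, the dimming must differ between the samples being compared. Yours all come from one reservoir. Whatever fraction of the light is lost, it is lost in every well and cancels when you compare channels.

So use the DiD as it is. Dispense several columns, mix, and read at 644/665 nm with one gain setting. Subtract a water blank, then express each channel's mean as a percentage of the overall mean.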